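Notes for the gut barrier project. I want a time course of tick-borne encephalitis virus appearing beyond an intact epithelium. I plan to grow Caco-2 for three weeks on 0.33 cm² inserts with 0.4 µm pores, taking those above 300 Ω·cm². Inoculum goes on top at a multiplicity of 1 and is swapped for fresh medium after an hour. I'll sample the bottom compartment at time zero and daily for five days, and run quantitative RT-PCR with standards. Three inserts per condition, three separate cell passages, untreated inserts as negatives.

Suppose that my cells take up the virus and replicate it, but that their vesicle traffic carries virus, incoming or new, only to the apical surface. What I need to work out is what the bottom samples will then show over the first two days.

With vesicle traffic directed only apically, viral RNA could reach the bottom compartment only between cells, through gaps, or by handling. The 0.4 µm pores will pass a virion of roughly 50 nm, but tight junctions admit solutes of only a few nanometres at most, so the question is whether the sheet stays sealed.

Infection could kill cells and open holes. To produce a substantial basal signal, death would have to outrun the monolayer's ability to extrude dying cells and close beneath them. That is unlikely within 48 hours. A multiplicity of 1 infects at most about 63% of cells initially, probably far fewer in differentiated Caco-2, and this virus generally replicates for a while before causing much epithelial damage. Leakage is a more serious possibility on days three to five, which resistance readings at each sampling would help reveal.

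Rare existing defects or droplet carryover could also register, because RT-PCR is sensitive and a resistance above 300 Ω·cm² does not exclude every flaw. As a rough illustration, one millionth of an apical pool of 10⁸ copies is 100 copies, only a few of which would enter a reaction. This could give occasional late-cycle positives, but hardly a substantial, consistent rise across inserts.

The bottom samples should therefore remain negative or near the detection limit for the first two days, while viral RNA accumulates in the cells and apical medium. An apical sample would confirm that the flat basal trace reflects polarised release from a productive infection.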